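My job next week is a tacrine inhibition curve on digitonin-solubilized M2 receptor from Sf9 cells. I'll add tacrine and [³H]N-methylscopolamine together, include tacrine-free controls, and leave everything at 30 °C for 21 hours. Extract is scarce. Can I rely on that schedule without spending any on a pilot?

Yes, because 21 hours is known to work for this preparation, temperature, and order of addition. My controls will peak around 20 minutes and then slide to a steady level spanning 9 to 21 hours, so I won't be reading receptor that is still dying off. Tacrine abolishes that peak but slows equilibration, which is why I'm allowing more than the 15 hours that suits the radioligand alone. I mustn't shorten things using five dissociation half-lives, as that rule assumes one-step binding. I'll stop every tube at 21 hours and normalize to the matching controls.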